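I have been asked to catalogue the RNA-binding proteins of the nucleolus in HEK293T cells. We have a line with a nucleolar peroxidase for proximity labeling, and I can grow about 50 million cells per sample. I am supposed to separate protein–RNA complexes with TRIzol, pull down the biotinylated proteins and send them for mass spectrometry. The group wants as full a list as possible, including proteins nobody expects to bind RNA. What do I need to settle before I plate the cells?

This capture depends on proteins staying attached to RNA at the interphase, so the crosslinker matters a great deal to how much I collect. I would normally reach for 254 nm UV at 400 mJ/cm² to keep things clean. But on blots from HEK293T cells at this input, mild formaldehyde recovers much more protein. Known binders still need RNase to be released, and histone H3 and actin are not enriched with either treatment. UV would cost me material without making those markers any cleaner.

Formaldehyde capture works in the nucleolus, so my steps are these.

1. I will run the 1-minute peroxidase labeling first, since labeling before fixation is better at keeping out at least one protein from elsewhere in the cell.
2. I will fix with 0.1% formaldehyde for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes.
3. I will lyse in TRIzol, add chloroform, spin, and keep and wash the interphase.
4. I will digest with RNase, separate again and recover the released protein from the organic phase for streptavidin enrichment.
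5. I will carry uncrosslinked and no-RNase samples alongside, blotting for a known binder, H3 and actin.

The list will need some care. Proteins with RNA recognition motifs can come through uncrosslinked, so a strict cutoff against that control could remove real binders. Phase separation also enriches glycoproteins. I will set annotated ones aside, accepting that any true binders among them go too.

I cannot call the remaining proteins direct binders, because formaldehyde might also hold on to their protein partners. For the hits we care about, I will repeat the capture with UV at 400 mJ/cm² beside an uncrosslinked sample. A blank there will leave the question open, given how little UV recovers.

I am ordering fresh formaldehyde for the catalogue and saving the UV box for confirmation.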